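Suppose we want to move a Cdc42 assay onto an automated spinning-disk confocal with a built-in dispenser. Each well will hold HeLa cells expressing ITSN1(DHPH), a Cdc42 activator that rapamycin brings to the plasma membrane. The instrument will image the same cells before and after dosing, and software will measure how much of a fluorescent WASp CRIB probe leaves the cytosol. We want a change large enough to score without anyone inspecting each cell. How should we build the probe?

Fuse one WASp CRIB domain to dimericTomato. That gives you roughly twice the response of an ordinary single-domain probe.

Some of you will have thought of putting two CRIB domains back to back for a tighter grip. In HeLa cells carrying this activator, that probe is on the plasma membrane before you stimulate. Your software measures a journey from cytosol to membrane, and probe that has already arrived cannot make it. Repetition may strengthen an affinity for lipids, or the tandem may be seeing Cdc42 that is already active. Either way, it happens in the cell, so a different microscope changes nothing.

The dimericTomato fusion partly prevents this early binding. So does sandwiching a fluorescent protein between two domains, but the gain in response is smaller.

Here is how you run the plate. First, express the dimer together with the recruitable activator, its membrane anchor and a membrane marker in a separate color. Give a few wells the ordinary single-domain probe as a reference.

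Second, image every field at rest. Third, dispense rapamycin to 100 nM and return to each field after about five minutes. Stagger the dosing so that all wells get the same interval.

Fourth, have the software measure a cytosolic region in both images and subtract the background from each reading. Fifth, use the membrane marker to reject cells that changed shape, because a moving cell can alter the intensity in that region without any probe relocating.

Finally, calculate cytosolic depletion as 100 × (1 − after/before). With the dimer, expect about a third of the signal to leave. So load your assay wells with the single CRIB on dimericTomato, and set the exposure to resolve a drop of that size.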